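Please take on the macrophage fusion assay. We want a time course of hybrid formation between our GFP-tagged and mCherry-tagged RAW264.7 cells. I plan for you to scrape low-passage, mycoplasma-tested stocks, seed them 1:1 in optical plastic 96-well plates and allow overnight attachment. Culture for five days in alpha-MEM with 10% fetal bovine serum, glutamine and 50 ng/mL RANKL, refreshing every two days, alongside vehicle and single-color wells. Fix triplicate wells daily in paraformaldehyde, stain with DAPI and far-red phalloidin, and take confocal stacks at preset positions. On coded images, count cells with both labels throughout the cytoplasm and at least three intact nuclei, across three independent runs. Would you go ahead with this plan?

We should work out how a cell could score as a hybrid without having fused. RAW264.7 cells pile up over five days, so overlapping green and red cells could look like one, and crowding will differ between RANKL and vehicle wells. Confocal stacks with phalloidin outlines let us separate such neighbors. Macrophages also eat one another, but engulfed material sits in compartments, whereas we require both labels throughout the cytoplasm and three intact nuclei. Failed division can add nuclei, but it cannot supply the second color.

The two labels do not behave identically. mCherry persists in acidic compartments where GFP fades, so a green cell may collect red spots, but the same cytoplasmic rule excludes it. Single-color wells show us bleed-through and autofluorescence. If one line grows faster, the mixture will drift from 1:1 and yield fewer hybrids, and same-color fusions will always go uncounted. Those points would matter if we converted our counts into total fusion, but we are asking about hybrids between these particular lines.

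Time introduces another wrinkle. Late in the culture, hybrids can merge with each other or die, so their number may level off or fall while fusion continues. Daily fixed wells tell us how many qualifying hybrids are present on each day, which is a reasonable time course, and the stacks will show whether a late fall accompanies larger cells or dying ones. Preset positions prevent us from favoring spectacular cells. Low-passage stocks, alpha-MEM, plastic and regularly refreshed RANKL all suit fusion, which we would expect from roughly day three.

I would go ahead as planned. I am fairly confident that the scoring rule and controls keep the risk of false hybrids low, and that five days will capture their appearance and rise.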